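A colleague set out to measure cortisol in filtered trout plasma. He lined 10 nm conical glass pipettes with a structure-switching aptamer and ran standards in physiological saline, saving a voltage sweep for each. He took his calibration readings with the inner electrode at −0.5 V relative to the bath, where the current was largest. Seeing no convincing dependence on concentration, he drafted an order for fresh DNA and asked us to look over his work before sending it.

Reading the largest current is the usual way to get a clean signal, but here it selects the branch on which binding can be almost invisible. A contracting aptamer layer packs its charge more densely, pushing the high current up and the low current down. It probably also hinders ion movement, pulling both down. The high current is left about where it began, while the low current falls for both reasons. Expansion reverses each effect and raises the low current.

He should hold the order and reanalyze his files at positive bias.

First, he should confirm the branches with r = log10(|I(+V)|/|I(−V)|). A well-coated pipette gives about −0.5.

Second, he needs to learn which way this aptamer moves when tethered, using molecular dynamics or a quartz crystal microbalance, where rising frequency suggests contraction. The target's charge is no guide.

Third, he should verify that the tip radius is close to the coating thickness of about 5 nm. A movement of around 1 nm can go unnoticed in a pore twice as wide.

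Fourth, and most important, he should rebuild the calibration near +0.5 V as (I − Iblank)/Iblank. Very dilute standards belong in it, because the response may level off far below the solution dissociation constant and need not fit a binding isotherm.

Fifth, any transport model should let ions enter the charged coating. As thickness goes from h0 to h, he should use ρ = ρ0·h0/h for charge density and D = D0·h/h0 for diffusivity. The latter is assumed and the model is qualitative, but charge alone gives too small a signal.

Finally, r should fall with contraction or rise with expansion, and a scrambled-sequence pipette should not respond. Support for this picture is narrow, so he should plot both polarities across all cortisol standards. His flat curve alone is no evidence of bad DNA.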